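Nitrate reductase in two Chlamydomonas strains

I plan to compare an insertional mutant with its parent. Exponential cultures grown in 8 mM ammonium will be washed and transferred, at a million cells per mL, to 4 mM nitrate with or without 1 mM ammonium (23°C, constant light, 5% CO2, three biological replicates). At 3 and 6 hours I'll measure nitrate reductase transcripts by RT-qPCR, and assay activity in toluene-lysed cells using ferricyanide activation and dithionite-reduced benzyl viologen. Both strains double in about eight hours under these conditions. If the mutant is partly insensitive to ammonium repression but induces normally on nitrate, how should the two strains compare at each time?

The straightforward expectation is that the strains will look alike on nitrate alone and differ when ammonium is also present. Nitrate induces nitrate reductase in both, while ammonium should repress it strongly in the parent and only partly in the mutant. Because ferricyanide reactivates reversibly inactivated enzyme, the activity assay mainly reflects how much enzyme has accumulated and should broadly follow the transcripts, with a lag.

That reading could fail if the mutant used up the ammonium, since it would then induce simply because the repressor had gone. A rough nitrogen budget shows whether this is possible. At about 2 to 5 pg of nitrogen per cell, a million cells per mL contain the equivalent of 0.15 to 0.35 mM nitrogen. With an eight-hour doubling time, biomass increases by about 30% in three hours and 70% in six. Even if all the new nitrogen came from ammonium, the cultures would consume only around 0.05 to 0.1 mM by the first sample and 0.1 to 0.25 mM by the second. Roughly three quarters or more would remain, which is ample for repression. The mutant would need to take up at least four times its growth requirement to exhaust the supply, and its matching growth rate gives no reason to expect that.

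The straightforward expectation therefore holds. On nitrate alone, both strains should have similarly high transcript levels and substantial activity at 3 hours, with activity maintained or higher at 6 hours even if the transcripts have passed their peak. On nitrate plus ammonium, the parent should have very little transcript or activity at either time. The mutant should exceed the parent on both measures at both 3 and 6 hours, while remaining below its own nitrate-only values.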